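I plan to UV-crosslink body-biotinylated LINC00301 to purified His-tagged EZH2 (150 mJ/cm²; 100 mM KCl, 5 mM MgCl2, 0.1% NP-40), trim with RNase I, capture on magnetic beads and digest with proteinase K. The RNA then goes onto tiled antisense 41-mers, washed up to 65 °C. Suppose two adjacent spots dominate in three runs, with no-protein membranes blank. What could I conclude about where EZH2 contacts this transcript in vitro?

Your blank membranes show that the signal requires protein, so RNA sticking to the beads is not the explanation. Could the tag or a contaminant be responsible instead? Ultraviolet crosslinking needs essentially direct contact, and a His tag is a handful of residues beside roughly 750 in EZH2, a known RNA binder. To explain your pattern, the tag or a trace protein would have to outcompete EZH2 and repeatedly favour one stretch. That is unlikely with a clean preparation, and indiscriminate sticking would tend to spread signal across many tiles.

Spot brightness also depends on crosslinking efficiency, biotin content and hybrid stability at 65 °C. These can reorder spots or hide weaker contacts, so intensity is not a measure of affinity. To create the whole result, they would have to favour one region strongly over every other, which is less likely with equal-length probes unless that region has unusual composition. Hybridising fragmented input RNA is an easy way to check. Two adjacent spots are what you would expect from protected fragments overlapping neighbouring probes.

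You could reasonably conclude that the stretch covered by those two probes contains the main detectable EZH2 crosslinking site on LINC00301 under these conditions. The resolution is that of the tiles, about 40 to 80 nucleotides depending on overlap. This does not exclude other contacts, or show that the site is unique to EZH2 or used by assembled PRC2 in cells. Deleting or mutating the stretch and measuring binding would test whether it is required.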